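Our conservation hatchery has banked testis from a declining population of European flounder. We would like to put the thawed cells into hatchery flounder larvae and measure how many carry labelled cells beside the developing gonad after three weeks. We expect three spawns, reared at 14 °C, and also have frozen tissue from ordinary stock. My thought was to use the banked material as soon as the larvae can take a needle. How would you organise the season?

Use the ordinary tissue first to find which larval stage accepts cells best. An immature immune system does not guarantee a good recipient. In Senegalese sole, another flatfish, about a quarter of larvae incorporate cells when injected as metamorphosis starts, while much younger or older ones do less than half as well. The gonad may be receptive only briefly, although the mechanism is unproven.

The evidence in sole is limited, and its timing of day 10 and 5.2 mm at 22 °C cannot be assumed for flounder. Find your own timing as follows.

1. Record length, eye position and settlement daily.
2. Divide each spawn among injections before metamorphosis, at its first signs, late in the process and after it.
3. Hold cell preparation and dose constant, and keep uninjected siblings for every group.
4. After three weeks, divide larvae with labelled cells in the gonadal region by larvae examined. Use the siblings to assess autofluorescence and background deaths, and report survival separately.

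Commit the conservation material only when one stage performs well across spawns, even if that means waiting for more eggs.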